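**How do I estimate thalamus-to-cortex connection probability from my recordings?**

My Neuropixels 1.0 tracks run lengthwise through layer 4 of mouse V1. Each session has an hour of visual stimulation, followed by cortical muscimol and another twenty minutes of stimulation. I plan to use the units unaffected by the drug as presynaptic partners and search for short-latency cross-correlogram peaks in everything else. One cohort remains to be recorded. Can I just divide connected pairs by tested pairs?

**Best answer**

Fix the partner lists first. Thalamic axons can fall to around a fifth of their original rate under cortical muscimol. Your rule would put many among the targets, corrupting both numerator and denominator. What distinguishes them is that they keep firing at all while adjacent neurons barely do.

1. Revisit the sorting. Small size, extra peaks, a large footprint or an automatic multiunit tag should not alone disqualify a cluster.

2. For each unit, average up to 50,000 raw spike-band snippets on all channels, correcting sampling offsets. Plot several milliseconds, saturating the scale near 5 µV. The axonal signature is a short spike followed by a second peak that lasts more than 1 ms and covers more than 10 channels.

3. Restrict the comparison to stretches where cortex nearly shut down, and remove units whose waveforms changed. For new animals, use 100 nL of 2.5 mM muscimol, repeating if necessary.

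4. Compute retained fraction = rate after / rate before. Think roughly 0.2 for axons and 0.02 for local cells, but compare with same-session neighbors. Scatter is wide, no threshold is validated, and fast-spiking interneurons lack a separate benchmark.

5. Call a unit a putative axon when waveform and residual activity agree. If they conflict, keep it off both lists, because underdosed cortical cells also go on spiking.

6. In your last cohort, add tetrodotoxin to the lateral geniculate nucleus (100 nL, 100 µM) after muscimol. Real thalamic axons should essentially stop.

7. For support, check that candidates cluster around layer 4 and have lower Fano factors (spike-count variance / mean) over stimulus repeats than cortical cells.

Now calculate connected over tested axon-neuron pairs using the predrug hour. Not every lab sees the same suppression, so inspect the retained fractions of your confirmed axons before applying these expectations to older sessions.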